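Dear colleague,

Dividing a calcium signal by resting fluorescence is meant to make differently labelled cells comparable. In faint adrenal cells it can understate the response badly, probably because native glow makes up most of the baseline. Poor labelling then resembles unusual physiology.

Crosslinking measurements in silk gels suffer too. Tissue matrix in the blend has its own fluorescence, which sinks when the reagents go in, possibly through oxidation, concealing part of the rise. Both measurements include a contribution from the material itself.

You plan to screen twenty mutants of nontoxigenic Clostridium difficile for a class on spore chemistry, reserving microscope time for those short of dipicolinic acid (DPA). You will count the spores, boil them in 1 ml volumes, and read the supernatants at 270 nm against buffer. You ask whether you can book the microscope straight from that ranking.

Your extracts have a native contribution as well, from other compounds absorbing alongside DPA. Whereas my examples understate their targets, yours would overstate it, and your best specimens could miss the shortlist.

Spores with hardly any DPA can give high A270 without boiling, so matching the parent's boiled reading doesn't make a mutant normal. Please leave time for another step. Split each preparation, boiling half for an hour and keeping half at 37°C. Subtract its own unboiled value, since backgrounds vary between preparations. Confirm by terbium fluorescence on both supernatants, including those from apparently normal mutants, and book from those results.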